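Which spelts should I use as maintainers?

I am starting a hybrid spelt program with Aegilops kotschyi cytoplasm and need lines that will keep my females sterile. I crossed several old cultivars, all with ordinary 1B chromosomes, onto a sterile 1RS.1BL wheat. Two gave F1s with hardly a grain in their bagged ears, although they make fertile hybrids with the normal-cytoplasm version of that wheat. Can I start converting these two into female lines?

Most breeders would begin conversion now, assuming that both spelts lack a working Rf(multi). However, a functional allele can give a nearly sterile F1 and then restore normally one generation later at the same dose. Your intended females could end up shedding pollen. The fertile normal-cytoplasm hybrids cannot exclude this, since they show only that the cytoplasm is involved.

Before committing, use each sterile F1 as the mother in a backcross to the wheat's 1RS.1BL maintainer. Genotype the seedlings and keep those with 1B + 1RS.1BL, about half. Their only intact 1BS comes from the spelt. Bag their ears and record seeds per spikelet for each plant, growing the sterile wheat, a known single-dose restorer and normal-cytoplasm controls alongside.

If they match the restorer, at around 2 seeds per spikelet, that spelt restores and is a poor maintainer candidate. If they stay barren, confirm with more backcrosses and another tester, and check sterility in the spelt background too. This behavior is known from only a few wheats, so let the backcross decide for each cultivar.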